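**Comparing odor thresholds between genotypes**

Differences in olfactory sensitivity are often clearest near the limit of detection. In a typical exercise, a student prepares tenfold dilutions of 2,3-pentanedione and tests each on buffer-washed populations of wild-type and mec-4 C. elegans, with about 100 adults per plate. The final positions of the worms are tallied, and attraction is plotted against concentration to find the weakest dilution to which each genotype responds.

Most people would add odorant at once and disregard worms remaining at the origin. However, washed mec-4 animals clump for about 15 minutes while the odor dissipates, so even those that eventually leave may appear less sensitive. Instead, rest both genotypes on untreated assay plates for 15 minutes and confirm that they have scattered. Only then apply odorant and solvent, followed 5 minutes later by azide at both spots. Score all plates at one fixed time beyond 2 hours, calculating (odor − control) / (odor + control) from the trapped animals alone.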